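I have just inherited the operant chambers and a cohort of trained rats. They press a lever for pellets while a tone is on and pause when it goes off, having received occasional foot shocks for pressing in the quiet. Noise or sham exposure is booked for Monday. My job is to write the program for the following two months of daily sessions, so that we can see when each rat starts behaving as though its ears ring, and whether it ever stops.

A low count in the quiet comes from a learned expectation of shock, and that expectation needs upkeep. My first instinct was to disconnect the grid, so that I wouldn't train rats to treat their ringing as silence. But then pausing would extinguish, and healthy rats would cross their baseline limits too.

So Monday's program should be the final training program, for shams as well. I'll keep each rat's lowest effective current, the initial grace period, the intermittent delivery and the session cap. The spout version uses one-second shocks, spares the first two seconds, punishes at most half of silent responses, and stops at two per preceding band and ten per session. Punishment that sparse can hold controls steady while tinnitus-like responding still shows.

I'll take the upper limit of four stable baseline sessions as my cutoff and look for consistent excess in weeks five to seven. Those settings are borrowed from licking, so I must confirm that shams stay flat and tone pressing holds up. Any rat that seems to recover may also have relearned.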